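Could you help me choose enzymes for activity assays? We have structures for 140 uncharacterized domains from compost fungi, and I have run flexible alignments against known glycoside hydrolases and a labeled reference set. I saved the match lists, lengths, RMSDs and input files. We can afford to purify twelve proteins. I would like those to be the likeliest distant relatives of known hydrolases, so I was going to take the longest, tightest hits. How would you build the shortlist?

Rescore the hits before you choose. A flexible fit can make an unrelated domain look tight by repositioning its fragments, even with penalized bends, and that could waste your purifications.

1. Retain each list of N matches, ideally as it stood before any final distance-based extension.
2. Return to the unbent input files. Center the matched Cα atoms and superpose them all with a single least-squares rotation, without pruning. Take the square root of their mean squared separation. This replacement RMSD is the essential change, and it should usually be larger.
3. Process the reference pairs identically. Fit m and a cutoff for s = RMSD − mN to exclude the most nonrelatives at your chosen sensitivity.
4. Since the gain is hard to predict, compare old and new decoy rejection at matched sensitivity on unused superfamilies, listing difficult decoys separately.
5. Pick twelve passing candidates with the lowest s, after reviewing rejected hits for large hinge motions.

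Unrelated proteins sharing a barrel fold may still pass, so check the catalytic residues before ordering genes.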